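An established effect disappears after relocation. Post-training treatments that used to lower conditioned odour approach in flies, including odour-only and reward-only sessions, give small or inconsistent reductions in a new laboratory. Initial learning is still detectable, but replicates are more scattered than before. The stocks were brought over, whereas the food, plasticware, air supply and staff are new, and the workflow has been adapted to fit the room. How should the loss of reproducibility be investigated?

Start with what happens between training and testing. The adapted workflow may already expose controls to odour, sugar or food, lowering their scores and leaving little for treatments to remove. Compare untreated scores with the old records, and walk through both workflows with someone from the original laboratory.

Give sucrose-only sessions in housing-type agar vials, wherever training happened, because maze tubes or a novel odour can leave memory intact. Why vials work is unknown, so compare new vials with old.

Next, measure immediate memory and split trained flies between current holding and undisturbed holding in clean agar vials away from odorants, each with and without treatment. Use one operator and about eight reciprocal pairs per group.

If controls and the effect recover, reintroduce the changes individually. If immediate memory is also weak, check starvation on the new food, humidity, airflow and odour balance. Failing that, borrow the old food and plasticware, then retest treatment timing.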